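A sample goes on changing for as long as its reactive parts remain together. Neutrophils, the short-lived white cells in cattle blood, begin dying within hours even in a refrigerator. Blood held all day therefore understates their viability, and isolation should start within about three hours.

A purified protein can be just as restless. Its single and paired forms may slowly interconvert in the cold, so a separated fraction drifts back into a mixture and can stop crystallising. Crystal trials are best set up straight after separation.

In neither case does cooling preserve the original state.

**Exercise**

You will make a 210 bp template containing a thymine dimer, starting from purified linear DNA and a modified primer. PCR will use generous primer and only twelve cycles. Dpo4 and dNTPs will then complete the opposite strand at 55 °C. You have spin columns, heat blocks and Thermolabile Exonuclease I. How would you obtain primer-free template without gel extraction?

**Solution**

Digestion means holding a finished reaction at a lower temperature, which need not stop it. Spare primers are the changing material here, and their products would contaminate an apparently primer-free template. Unlike chilling blood, cooling actually opens the way, because short primer pairings become stable. Speed alone is therefore no safeguard.

Dpo4 remains active at 37 °C and can extend those pairs into primer dimers, which Exonuclease I cannot digest. Direct addition is suitable only when denaturing PAGE with SYBR Gold detects no primers, which is unlikely here.

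Column-purify immediately after bypass to remove polymerase and dNTPs, since Dpo4 survives brief heating. Add ThermoPol buffer to 1X and 0.5 µl of exonuclease per 100 µl. Incubate for 4 minutes at 37 °C, hold on ice while the block reaches 80 °C, heat for 1 minute, and column-purify again.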